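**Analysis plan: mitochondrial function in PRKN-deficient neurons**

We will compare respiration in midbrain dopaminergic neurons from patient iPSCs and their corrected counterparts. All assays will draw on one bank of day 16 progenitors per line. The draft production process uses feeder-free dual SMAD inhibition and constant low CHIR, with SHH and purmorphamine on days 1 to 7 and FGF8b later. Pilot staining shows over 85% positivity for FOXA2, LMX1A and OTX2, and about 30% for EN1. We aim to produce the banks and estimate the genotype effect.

**Prerequisite.** Purmorphamine duration will be settled before banking, since otherwise we may measure respiration largely in cells lacking the intended identity. The three abundant markers cannot justify stopping on day 7, because they plateau before midbrain specification is complete. Continued agonist can substantially increase EN1-positive cells with no change in those markers. This effect is not widely replicated, so we will check it in each line.

**Culture.** Neurobasal with B27 will contain 100 nM LDN193189 from day 0 and 10 µM SB431542 on days 0 to 5. CHIR99021 will start near 0.8 µM on day 0, titrated to reduce OTX2 transcripts modestly without inducing GBX2, and will be 7 µM on days 11 to 16. SHH will be present on days 1 to 16 and FGF8b on days 9 to 16, each at 100 ng/mL.

**Duration comparison.** Sister cultures will receive 2 µM purmorphamine from day 1 until either day 7 or day 16. All other conditions, including day 16 harvest, will match. Each line will undergo at least three independent differentiations.

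**Decision rule.** The endpoint is the percentage of all nuclei positive for both EN1 and LMX1A. Transcript abundance will not substitute for cell counts. We will select the schedule that is consistently higher while maintaining FOXA2 and OTX2, and use one schedule for both members of each isogenic pair. Harvest day and the CHIR boost will then be optimized separately.

**Identity checks.** Banks must show OTX2 in EN1-positive cells and low GBX2 and KROX20, to exclude anterior hindbrain. Matured TH-positive neurons must retain EN1 and FOXA2.

**Genotype effect.** We will estimate the patient-minus-corrected difference in respiration per cell, with a confidence interval, accounting for donor and maturation run. Double-positive fractions will be reported alongside it, and any imbalance will be flagged as a possible contributor to that difference.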